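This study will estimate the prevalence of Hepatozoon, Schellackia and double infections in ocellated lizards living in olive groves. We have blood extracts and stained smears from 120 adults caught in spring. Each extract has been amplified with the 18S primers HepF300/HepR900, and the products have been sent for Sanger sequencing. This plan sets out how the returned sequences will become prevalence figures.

A Schellackia sequence will establish that genus and leave Hepatozoon undetermined, regardless of trace quality. These primers amplify eimeriorinids in preference to their intended target, so assigning one parasite per sequence would undercount both Hepatozoon and double infections.

Every undetermined animal will receive a hemogregarine-specific HEMO PCR, with products sequenced. Gamonts on its smear will also count as evidence of hemogregarine infection. A blank smear will leave its status unchanged, and "not detected" will require a negative molecular retest.

We will cross-tabulate the methods for each parasite and accept any verified positive. With P positive and U unresolved, detected Hepatozoon prevalence will be reported as P/120 to (P + U)/120.

Funds permitting, all extracts will also undergo qPCR, because light infections probably cause more missed cases than primer competition does. Schellackia and double infections will be reported as minimum counts, since a Hepatozoon-only result cannot exclude Schellackia.

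The primer preference is thinly documented, so we will check it by sequencing products from templates mixed in known proportions.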